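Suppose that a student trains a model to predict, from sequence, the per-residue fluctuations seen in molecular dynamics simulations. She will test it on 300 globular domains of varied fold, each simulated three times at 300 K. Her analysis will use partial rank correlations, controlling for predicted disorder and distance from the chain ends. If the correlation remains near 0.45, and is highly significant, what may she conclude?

Begin by asking whether any coarse grouping survives the controls. When observations belong to groups with different typical values, anything that identifies the groups will correlate with the outcome. Adjusting for other variables removes only what those variables explain, and a small p-value says nothing about the source of the remainder.

In a folded domain, the surviving grouping is secondary structure. An ordered loop in the middle of a chain is neither disordered nor terminal, yet it usually fluctuates more than the adjoining helix. A model that had learned only to find loops could therefore pass her test. She may conclude that it knows something beyond disorder and position, but to claim graded flexibility would risk overstating it. How much loops account for in these simulations has to be measured.

The deciding test is whether the model outperforms a three-level ranking of predicted secondary structure. She should obtain that prediction from sequence and set helix = 1, strand = 2 and coil = 3. For each domain, she calculates d = ρ(model) − ρ(rule), using Spearman correlations with averaged ties, and reports median d with a Wilcoxon signed-rank test. Secondary structure also belongs among her partial correlation controls. Finally, she should score a structure-based simulator such as CABSflex as an upper reference, since the figure of about 0.7 for NMR ensembles may not apply here.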